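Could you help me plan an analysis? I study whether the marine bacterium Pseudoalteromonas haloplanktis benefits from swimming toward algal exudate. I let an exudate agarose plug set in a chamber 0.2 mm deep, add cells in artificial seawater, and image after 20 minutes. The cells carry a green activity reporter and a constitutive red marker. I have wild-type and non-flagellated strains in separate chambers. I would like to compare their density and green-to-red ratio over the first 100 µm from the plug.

Add swimming controls before making that comparison, because your non-flagellated strain may be missing from the region you care about most.

Expect its density to start near zero and climb to a plateau. Loading probably leaves a stagnant film of cell-free liquid against the gel. Crossing time is about w²/(2D), so a film of, say, 50 µm delays swimmers by seconds and non-swimmers by nearly two hours. Your density ratio could be enormous without any attraction, and the mutant's fluorescence there would be background.

Here is how I would proceed.

1. Make wild type around seawater-only plugs your density baseline. If you can obtain a receptor mutant that swims normally but ignores the exudate, run it with exudate plugs to control for metabolism too. Confirm that neither accumulates appreciably, since exudate may act through several receptors.
2. Photograph every condition at 20 minutes, covering opposite sides of about four independent plugs.
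3. Find the gel edge in transmitted light. The first row of cells is an unreliable guide to it.
4. Count cells in strips at most 10 µm wide, parallel to that edge, and scale each profile to its distant plateau.
5. Take the distance where non-flagellated cells reach half their plateau as the gap width.
6. Obtain enrichment by dividing the scaled wild-type exudate profile by the scaled swimming control.
7. Calculate background-subtracted green-to-red ratios only in strips with enough cells. Compare strains at equal distances where both are present. Inside the gap, the non-flagellated strain tells you nothing about physiology.

This band was described for E. coli in a single chamber design, and the film explanation is untested, so see whether it applies to you. Load non-flagellated cells and inert cell-sized beads around a seawater plug. Both should show an immediate gap that swimmers enter. Exclusion of swimmers suggests a gel skirt or misplaced boundary, while a growing gap suggests flow.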